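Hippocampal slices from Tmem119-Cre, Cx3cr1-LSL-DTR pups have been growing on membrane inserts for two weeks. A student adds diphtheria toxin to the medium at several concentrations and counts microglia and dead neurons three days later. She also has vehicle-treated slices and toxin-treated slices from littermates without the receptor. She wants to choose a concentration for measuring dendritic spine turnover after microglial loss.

A cell dies in such an experiment when it carries the receptor and enough toxin reaches it. Each receptor-bearing population therefore has its own effective dose, set by its sensitivity and accessibility. Call that dose M for microglia and P for another exposed population. If P is below M, any dose that reaches M has already passed P.

After systemic injection in this cross, lung interstitial macrophages, which express both drivers, have a P of roughly M/10. It follows that a whole-animal pilot needs a body-wide expression screen, low doses and harvests early enough to precede recovery.

Here, however, the tissue left the animal before it met the toxin. The dish contains no lung, so no loss in that organ can influence the spines, and ordinary titration is appropriate.

For each concentration, calculate depletion as 1 minus the ratio of treated to vehicle microglial density. Choose the lowest concentration that gives the required depletion without extra neuronal death or damage to receptor-negative slices. Confirm that depletion lasts through the imaging period, and proceed.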